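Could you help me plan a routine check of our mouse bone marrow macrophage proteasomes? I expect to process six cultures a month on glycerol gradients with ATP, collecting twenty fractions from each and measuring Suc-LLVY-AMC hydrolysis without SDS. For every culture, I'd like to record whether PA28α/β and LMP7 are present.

Most people would first compare the activity peak with wild type and pass anything that matches. That seems reasonable, since PA28 greatly accelerates purified cores and LMP7 cuts this substrate. Yet a PA28α/β knockout would give you an almost ordinary peak. An LMP7 knockout gives less activity on these gradients despite having about as many cores, but findings vary among labs, and other preparations show no drop or a large rise.

I suggest this plan:

1. Make PA28 and LMP7 immunoblots part of every monthly run.
2. At the outset, culture wild-type cells and both knockouts with your samples, and verify them on those blots.
3. Fractionate equal amounts of protein and compare hydrolysis, repeating from fresh cultures.
4. For each knockout, ask whether it consistently departs from wild type, upward or downward. If so, activity can provide an early warning for that protein. Otherwise, leave activity out of that call.

In either case, enter a protein as present only when you see its specific band.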